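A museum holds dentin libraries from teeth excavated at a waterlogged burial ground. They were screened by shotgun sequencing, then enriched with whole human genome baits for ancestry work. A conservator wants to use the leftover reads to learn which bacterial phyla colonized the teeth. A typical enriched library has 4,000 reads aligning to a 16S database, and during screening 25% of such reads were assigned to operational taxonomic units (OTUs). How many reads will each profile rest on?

Discount the screening assignment rate for capture, multiplying it by about 0.15 to 0.3 for dentin.

The factor arises because a usable read must pass two tests. First it aligns to the 16S database, which gives N candidates. Then it must match a reference closely enough to join an OTU. In shotgun data a fraction p passes, giving N × p. After human capture, candidates can remain just as common while far fewer pass the second test, for reasons still unknown. Define r as the captured assignment rate divided by the shotgun rate. The captured rate is then p × r, so:

Assigned reads = N × p × r.

Here, 4,000 × 0.25 suggests 1,000 reads, but including r leaves only 150 to 300, which may be too few to profile.

The range for r rests on little evidence. Measure it by running the screening and enriched reads from several teeth through one pipeline and dividing their assignment rates. Where counts permit, compare the paired profiles at equal assigned depth before interpreting them.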